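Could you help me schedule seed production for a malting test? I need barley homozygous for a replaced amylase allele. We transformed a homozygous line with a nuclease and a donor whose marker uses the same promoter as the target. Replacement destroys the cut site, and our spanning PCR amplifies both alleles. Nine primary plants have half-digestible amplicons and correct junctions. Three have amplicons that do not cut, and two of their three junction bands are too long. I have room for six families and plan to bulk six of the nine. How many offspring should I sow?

Start with twelve per family, but change the parents. Give your first three places to the resistant plants, including both with long junctions.

Losing both sites probably marks strong, early cutting, which sometimes replaces one allele while end joining mutates the other. Your nine look like heterozygotes, but a donor carrying the target's promoter can recombine with itself or another copy and insert that junction elsewhere. Partial digestion can also reflect changes that miss the germline. Bulking only those plants could leave you nothing to malt.

1. Map your primers against the entire transferred DNA, especially the marker cassette.
2. Repeat the digest beside a starting-line control that cuts completely. Divide cut signal by total signal and score roughly 0, 50, 75 or 100%.
3. Record every junction size. An oversized band can mean donor inserted into donor, but also true targeting with end joining on that side.
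4. Advance plants scoring 0% with any junction. Fill the remaining places with half-cut plants, and rank mostly or fully cut plants last.
5. Self them and genotype the offspring. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Sow more if you suspect chimerism.
6. Use a PCR specific to the original allele to find offspring that lack it but retain the junction. Confirm by size or sequencing that their spanning product contains only the donor-derived allele. A junction segregating independently of the target lies elsewhere.
7. Check both ends by DNA blotting and long-range PCR, since one correct junction says nothing certain about the other. Then bulk the verified homozygotes.

The evidence for this ranking is thin, and end joining alone can destroy both sites. Book the malting test only once the offspring confirm a usable replacement.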